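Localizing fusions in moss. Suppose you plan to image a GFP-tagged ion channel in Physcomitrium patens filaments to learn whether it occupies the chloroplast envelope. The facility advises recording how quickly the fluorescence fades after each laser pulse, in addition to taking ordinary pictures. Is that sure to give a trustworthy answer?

Ordinary pictures can mislead, because chloroplasts can emit a green rim of their own, regardless of chlorophyll's red peak. Yes, lifetime imaging separates GFP from that rim in Nicotiana benthamiana protoplasts expressing aquaporin fusions. That success does not guarantee separation in moss, so verify it as you go.

1. Image many GFP-free cells from two identically handled cultures at your experimental settings. This shows whether moss has the rim and how bright it is.
2. Record lifetimes from those chloroplasts and from unmistakable GFP, because the test depends on their being distinguishable. On Leica FAST FLIM, start with a ×40 water objective (NA 1.1), 473 nm excitation, 493–550 nm collection and 10 line accumulations.
3. Look for the GFP component in the tagged line's rims. Its absence means that none is detectable, as very small amounts can go unseen.
4. Check position against markers, because GFP in adjacent cytosol also surrounds chloroplasts.
5. Report the envelope when a correctly positioned rim has GFP's lifetime or greatly exceeds control brightness. Otherwise, name only the clear locations.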